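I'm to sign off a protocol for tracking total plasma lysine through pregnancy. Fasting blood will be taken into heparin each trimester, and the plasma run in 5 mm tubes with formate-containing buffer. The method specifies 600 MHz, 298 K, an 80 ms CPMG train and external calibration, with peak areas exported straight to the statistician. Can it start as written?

Nothing here physically removes the background. It is only edited out of the spectrum, so it can still act on what I'm measuring. Small molecules that bind transiently to big ones get partly edited out with them, by an amount that depends on how much binding there is.

Lysine can lose up to half its signal to plasma protein. Albumin also falls during pregnancy, so the hidden share may shrink from visit to visit. Our values would be low, and a real decline could look flatter than it is.

So I need widths exported alongside areas, since under fast exchange a line's broadening tracks its missing signal. I'll ask for a well-shimmed lysine and formate standard, protein-free but matched in buffer, temperature and apodization. If a fitted lysine line is 0.9 Hz wider at half height than the standard's, and non-binding formate is 0.2 Hz wider, then 0.2 is shimming and 0.7 is binding. The empirical multiplier for our settings is about 1 + 0.567 × 0.7, or 1.40. I'll sign once that calculation is specified for every sample, with a few methanol-extracted aliquots to check for agreement within about 10%.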